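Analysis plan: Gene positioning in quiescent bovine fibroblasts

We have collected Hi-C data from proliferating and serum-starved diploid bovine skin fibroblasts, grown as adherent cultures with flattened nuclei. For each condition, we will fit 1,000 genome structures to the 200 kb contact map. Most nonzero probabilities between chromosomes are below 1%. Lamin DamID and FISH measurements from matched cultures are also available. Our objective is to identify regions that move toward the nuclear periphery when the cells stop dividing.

The mass of interchromosomal probabilities below 1% is the important feature, because these contacts collectively determine where chromosomes sit. Filtering at 0.01 or even 0.008 would distort the positions we intend to compare. We will therefore retain them down to 0.002, or two structures per thousand, and choose the intrachromosomal limit independently.

Contacts will enter in descending order of probability, with assignment and coordinate optimization alternating to convergence at each level. Every run will reach 0.002, however few violations remain earlier. Using three independent runs per condition, we will flag radial profiles and A/B segregation as cutoff-dependent if the last levels differ more than the runs do.

Because this cutoff has been established only for idealized data, DamID and FISH will first serve as unfitted checks. Hi-C alone may predict lamina association poorly in flat nuclei. If it does so here, we will add DamID restraints and reserve FISH for validation. If either library proves poor in interchromosomal contacts, we will also fit some FISH probes and withhold the rest.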